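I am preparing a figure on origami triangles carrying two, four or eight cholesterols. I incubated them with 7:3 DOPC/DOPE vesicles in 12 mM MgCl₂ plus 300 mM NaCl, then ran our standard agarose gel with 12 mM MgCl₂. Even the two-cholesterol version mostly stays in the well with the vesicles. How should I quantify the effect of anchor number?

First repeat the titration with magnesium removed from the triangles, vesicles, gel and running buffer. Magnesium can attach DNA to lipids without cholesterol, and your added sodium disperses in the wells.

Filter-exchange the triangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare matching vesicles. Cast and run the gel in magnesium-free 0.5× TAE, cooled in ice water. For each design, calculate one minus the ratio of free-band intensity with lipid to that without.

This has not worked uniformly elsewhere, so check folding microscopically and require cholesterol-free triangles to remain unshifted at maximum lipid.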